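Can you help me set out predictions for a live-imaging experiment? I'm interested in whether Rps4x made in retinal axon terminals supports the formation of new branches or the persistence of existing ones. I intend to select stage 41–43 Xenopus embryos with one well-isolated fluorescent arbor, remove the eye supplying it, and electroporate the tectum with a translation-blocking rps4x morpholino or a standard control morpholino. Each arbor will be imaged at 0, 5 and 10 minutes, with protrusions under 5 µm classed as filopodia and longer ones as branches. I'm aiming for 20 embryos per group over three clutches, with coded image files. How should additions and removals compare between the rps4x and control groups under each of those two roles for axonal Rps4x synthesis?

Let's follow the arbor through the procedure. When the eye comes off, it loses its supply from the cell body but keeps its mitochondria, ribosomes and mRNAs. A severed axon in a cool tadpole can go on remodelling for a few hours before degenerating, so a prompt ten-minute recording should catch it still working. Both groups experience the same cut and pulses, and we can confirm that control arbors remain motile and unbeaded.

Next the morpholino enters and stops new Rps4x synthesis, leaving existing protein in place. If branching depends on a continuing local supply, the effect can appear quickly, but if the existing pool suffices, we will see little. We should therefore fix the delay before imaging, roughly within the first hour or two, and treat a null result cautiously.

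The neighbouring tectal cells take up morpholino too. Could they alter branching indirectly? They would first have to lose appreciable translation capacity, and they hold large stocks of ribosomes that last for days. Over this interval they should lose only a small fraction, so that explanation is unlikely, although it would matter after an overnight wait.

In controls, we expect additions to match or modestly exceed removals. If axonal Rps4x synthesis supports formation, the morpholino should reduce additions while leaving the fraction of existing protrusions removed about the same. If it supports persistence, additions should stay near control levels while removals rise, including losses among branches present at time zero. Both reduce net growth, so we need the separate counts, and a dual role would change both. We should score filopodia and branches separately and express removals relative to the starting number, since fewer additions leave fewer short-lived protrusions to lose. Filopodia will supply most events in ten minutes, so conclusions about longer branches will be less precise.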